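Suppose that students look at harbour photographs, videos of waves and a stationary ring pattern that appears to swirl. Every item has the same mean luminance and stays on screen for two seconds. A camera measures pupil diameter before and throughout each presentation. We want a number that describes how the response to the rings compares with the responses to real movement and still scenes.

Write baseline-corrected diameter as L(t) + C(t), a shared light response plus a category response. Subtracting two categories cancels L, leaving ΔC(t), so trimming the reflex is unnecessary.

Because ΔC can emerge around 350-500 ms, the full mean difference, (first-second difference + second-second difference)/2, contains an early term that trimming loses, including any brief constriction to the rings. Therefore, average from onset to offset.

Dips and rebounds can cancel, so also fit diameter = a + bt over roughly 400-650 ms, checking this tentative interval in pilots. Negative b indicates constriction. Since C includes contrast effects, perceptual claims require matched, non-illusory controls.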